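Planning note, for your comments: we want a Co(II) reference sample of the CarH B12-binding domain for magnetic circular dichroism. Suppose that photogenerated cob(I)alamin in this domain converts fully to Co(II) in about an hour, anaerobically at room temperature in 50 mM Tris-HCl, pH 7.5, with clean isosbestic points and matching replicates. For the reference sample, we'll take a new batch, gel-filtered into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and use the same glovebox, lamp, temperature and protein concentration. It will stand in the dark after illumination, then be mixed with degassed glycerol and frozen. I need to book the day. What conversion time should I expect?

The hour carries over if whatever sets the rate is the same in both samples. Going from Co(I) to Co(II) requires something to accept an electron, and in your anaerobic experiment that acceptor hasn't been identified. Clean isosbestic points support a simple conversion between two absorbing species, and matching replicates show that the conditions were reproducible. Neither shows that the rate belongs to the protein itself.

The lamp, temperature and protein concentration are unchanged, so I would set those aside. Glycerol arrives after the wait and cannot affect it. The added salt might alter the protein somewhat, but 100 mM is modest.

That leaves the solution and the batch. If protons are the eventual oxidant, equal pH does not guarantee equal rates, because protonated Tris and dihydrogen phosphate differ in acidity, charge and access to the cobalt. If the oxidant is residual oxygen or a trace contaminant, the supply depends on the buffer stocks, degassing and purification, even within the same glovebox. Cob(I)alamin is reactive enough for micromolar impurities to matter, and gel filtration could remove the very thing that drove your conversion. Phosphate could therefore speed it up, or the cleaner preparation could leave Co(I) lingering for many hours.

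An incomplete conversion would also be easy to overlook. Co(I) is diamagnetic, so paramagnetic Co(II) would dominate the low temperature MCD, giving a plausible spectrum with the wrong intensity per cobalt.

I can't give you a defensible time in phosphate. I am confident that one hour is unestablished there, though unsure of the size or direction of any change. Before booking, illuminate a sealed aliquot of the new batch in its final buffer and take occasional spectra, overnight if necessary, following the loss of Co(I) near 390 nm and the growth of Co(II) near 475 nm. Book from that measured time, and confirm the same endpoint in the real sample before adding glycerol.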